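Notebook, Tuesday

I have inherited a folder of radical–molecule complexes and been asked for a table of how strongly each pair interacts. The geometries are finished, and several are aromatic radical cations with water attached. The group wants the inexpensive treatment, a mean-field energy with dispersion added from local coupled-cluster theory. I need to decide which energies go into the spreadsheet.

My instinct is to use one spin-pure determinant throughout, but HFLD demands that only for dispersion. For hydrated aromatic cation radicals, unrestricted Hartree–Fock (UHF) appears more accurate, and elsewhere about as good. I distrust UHF from MP2 work, yet that experience does not apply here. So I will subtract the fragments' UHF energies from the complex's, with counterpoise correction, then add dispersion from quasi-restricted orbitals. I will read every ⟨S²⟩ and try restricted totals only if contamination is strong. The evidence is slim, so one complex gets a CCSD(T) check.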